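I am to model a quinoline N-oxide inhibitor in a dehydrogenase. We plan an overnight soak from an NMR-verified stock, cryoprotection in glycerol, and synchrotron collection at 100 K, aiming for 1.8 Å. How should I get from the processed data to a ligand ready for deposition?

The compound's identity is checked before its harshest treatment. Any energetic step can do more chemistry than intended, leaving a relative of the expected molecule. Stripping ethyl groups from a phosphonate with bromotrimethylsilane, for instance, releases ethyl bromide, which can put one back on a nearby amine.

My harsh step is the beam, and my fragile group is N–O. Limited evidence says that the oxygen can migrate to a ring carbon, probably through irradiation, most likely giving the 2-quinolone. Trusting the stock could mean depositing the wrong isomer.

So I will locate the oxygen in a difference map calculated before any ligand or waters enter the site, ruling out a flipped ring. If migration looks plausible, I will refine each isomer with its own restraints and compare local difference peaks. I will deposit whichever the density supports, and report what we added too.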